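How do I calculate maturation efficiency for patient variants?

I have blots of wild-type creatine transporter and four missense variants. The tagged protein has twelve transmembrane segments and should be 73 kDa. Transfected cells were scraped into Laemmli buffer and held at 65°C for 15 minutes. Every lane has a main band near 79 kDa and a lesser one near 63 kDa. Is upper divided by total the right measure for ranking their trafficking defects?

That ratio could be ranking aggregation in your tubes. Even at 65°C, direct SDS extraction can shift most of a multipass protein into a crisp aggregate roughly a quarter above the monomer. The monomer, sugars included, can migrate below its sequence mass, so 63 kDa needn't be immature.

Before quantifying, solubilize membranes from each variant in 1% dodecyl maltoside overnight at 4°C. Spin, then give the supernatant a night in reducing sample buffer at room temperature. Blot alongside your usual samples. If signal moves from 79 to 63 kDa, your numerator was probably aggregate. Define maturation by Endo H and PNGase F digestion of the mild extracts, with mock controls.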